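When does a correction create a finding? Geneticists detect altered splicing by subtracting a whole gene's change in expression from that of each segment, or exon. If the software estimating genes responds more strongly than the software estimating exons, the subtraction overshoots. Exons in rising genes then appear to have been skipped.

Cell biologists often divide the phosphorylated form of the enzyme AKT by its total amount. Yet long treatment with certain inhibitors can lower that total, for unknown reasons, and inflate the quotient. In both cases, the reference moves differently from how the calculation assumes.

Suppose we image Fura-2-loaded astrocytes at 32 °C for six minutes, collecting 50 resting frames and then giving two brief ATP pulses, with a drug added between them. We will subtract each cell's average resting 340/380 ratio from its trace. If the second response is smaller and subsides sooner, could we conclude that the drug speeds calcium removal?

This comparison trusts one signal to correct another equally well early and late. Whenever the two change at unequal rates, the mismatch enters the result. Here the 380 nm signal stands where the gene estimate and total AKT stood. If the 340 nm signal fades faster, the ratio sinks, shrinking the later peak and hastening its apparent recovery. An inert drug could look effective. The opposite imbalance could hide a real effect.

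So the conclusion would be premature, because the Fura-2 ratio does not reliably cancel fading. Both wavelengths are needed, so we must model the drift instead of swapping references. Fit D(t) = a·exp(−bt) to the field's average ratio before the first pulse, allowing either sign of b. Leave out the closing frames, when calcium often remains high. Extrapolate, multiply each cell's ratio by D(0)/D(t), and only then subtract baselines. Check that unresponsive cells stay flat, and compare the corrected responses with those from paired pulses without the drug.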